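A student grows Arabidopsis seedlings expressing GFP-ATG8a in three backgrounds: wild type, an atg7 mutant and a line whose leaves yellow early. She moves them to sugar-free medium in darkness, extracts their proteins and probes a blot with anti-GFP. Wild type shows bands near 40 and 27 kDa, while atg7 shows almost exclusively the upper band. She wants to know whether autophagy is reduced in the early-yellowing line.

**1. The reporter has GFP as its only tag. Which band does that make the product?**

The product is free GFP, at 27 kDa. A different choice can be necessary with tandem RFP-GFP-ATG8a, which in NH4Cl-treated Dictyostelium may leave both fluorophores linked at about 54 kDa and yield no detectable free GFP. These seedlings have no second fluorophore to remain attached, so the conventional reading applies.

**2. How should she quantify the blot?**

She should measure both bands on an unsaturated exposure, remove background, and divide the 27 kDa intensity by the combined 27 and 40 kDa intensities. She should then compare lines given the same dark treatment, using several independent batches of seedlings.

**3. What would a lower value in the early-yellowing line mean?**

It would indicate less autophagic delivery or processing of the reporter. The near absence of free GFP in atg7 supports this interpretation by showing that its release depends on autophagy. The value allows comparison between lines but does not state an absolute rate of degradation.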